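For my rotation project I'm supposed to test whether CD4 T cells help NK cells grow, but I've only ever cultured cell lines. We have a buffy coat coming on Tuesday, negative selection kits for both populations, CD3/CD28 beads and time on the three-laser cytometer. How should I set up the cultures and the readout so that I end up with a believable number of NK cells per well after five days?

I'd culture a fixed number of NK cells with and without autologous T cells, then use counting beads to get absolute numbers. Percentages will mislead you because the T cells expand so much.

On Tuesday, isolate PBMCs over Ficoll, allowing about 100 million for the NK kit and 20 million for CD4. Aim for over 90% purity, and label all the NK cells with CellTrace Violet before mixing. Plate 50,000 per round-bottom 96-well in 200 µl RPMI with 10% serum, adding 50,000 T cells and one CD3/CD28 bead per T cell where needed.

Run triplicates of NK alone, NK with beads, NK with resting T cells, NK with T cells and beads, T cells with beads, and NK with 10 ng/ml IL-15 as your positive control. Leave out IL-2, which would mask the help. Replace half the medium in all wells on day three. Unsupported NK cells will largely die, so use dye dilution to distinguish growth from survival.

Day five is Sunday, so book accordingly. Harvest whole wells, disperse clumps with EDTA and pipetting, stain for viability, CD3, CD4, CD56 and NKp46, and add 10,000 counting beads after the last wash. Collect at least 2,000.

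Gate live, single, violet-positive cells, allowing for dilution by division, and confirm CD56 and NKp46. NK cells can pick up CD3 from activated T cells and stain dimly for CD4, so a CD3-negative gate could hide the help you're testing. Keep dim events, excluding only those as bright as T cells in the same well. NK cells per well equals gated events multiplied by beads added, divided by beads acquired.

Count day-zero wells identically for your baseline, and freeze spare PBMCs. You'll want at least three donors before believing the effect.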